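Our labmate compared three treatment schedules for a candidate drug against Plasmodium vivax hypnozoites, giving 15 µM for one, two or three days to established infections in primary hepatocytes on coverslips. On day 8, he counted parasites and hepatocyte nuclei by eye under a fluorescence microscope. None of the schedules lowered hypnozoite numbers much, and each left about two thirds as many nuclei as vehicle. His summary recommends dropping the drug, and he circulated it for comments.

A damaged hypnozoite is still counted until it is cleared, and clearance seems to depend on healthy hepatocytes. All three schedules injured the host, so unchanged counts cannot establish that the drug failed. With nuclei loss of roughly 20% or more, he should retest regardless of parasite numbers, repeating the schedules at 1.5 and 0.15 µM. Reproducible parasite loss with nuclei intact would justify keeping the drug. It may well prove nonselective, and the mechanism is unproven, but those dilutions will show whether the high dose was hiding activity.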